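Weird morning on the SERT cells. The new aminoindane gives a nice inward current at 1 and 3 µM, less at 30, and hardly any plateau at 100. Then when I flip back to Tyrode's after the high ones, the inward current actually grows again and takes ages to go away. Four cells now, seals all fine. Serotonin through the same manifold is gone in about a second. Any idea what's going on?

My best bet is that the aminoindane is a substrate that also diffuses into the cell and inhibits SERT from inside. There are three things to consider, and they can coexist.

1. The cell is acting as a reservoir. A lipophilic amine crosses the membrane as the free base, accumulates and binds the inward-facing transporter, reducing the plateau. On washout it leaks out and drives SERT again, giving the rebound and long tail.

2. The compound holds SERT in a nonconducting state, through a lower-affinity inhibitory interaction or slow release. Relief of that gives a rebound too.

3. An off-target effect, such as block of a standing inward current, is masking the plateau. Test 100 µM on untransfected cells and subtract any response.

First, record at external pH 5.5 with 10 mM MES, keeping the pipette at 7.2. This cuts the free base about 80-fold and should largely restore the plateau. Decay in buffer can still be slow from rebinding, so switch directly into 100 µM cocaine, also at pH 5.5, and treat serotonin identically. Slowness that disappears indicates rebinding. Only slowness that persists at a just-saturating concentration suggests slow release or a slow conformational step. Fluoxetine at 10 µM will also show whether SERT carries the tail, but change coverslips afterward.

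This may not work in every setup, so check that your serotonin response tolerates the acid, and apply 30 µM aminoindane for 1, 5 and 20 seconds at each pH. A tail that keeps lengthening after the plateau has settled points to a reservoir and should shrink at 5.5. Wash fully to baseline and bracket with 10 µM serotonin to track rundown.

If that is ambiguous, compare pipette solutions strongly buffered at pH 6.5 and 7.6, with serotonin controls. The acidic interior should trap more amine and alter the tail. Your fast serotonin washout clears the flow rate, but a greasy compound can still stick to tubing, so also try a separate delivery line.

For potency, run 0.1 to 10 µM in ascending order, normalized to serotonin, all at pH 5.5. Don't call it a partial substrate from today's plateaus, as inhibition may be capping the maximum.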